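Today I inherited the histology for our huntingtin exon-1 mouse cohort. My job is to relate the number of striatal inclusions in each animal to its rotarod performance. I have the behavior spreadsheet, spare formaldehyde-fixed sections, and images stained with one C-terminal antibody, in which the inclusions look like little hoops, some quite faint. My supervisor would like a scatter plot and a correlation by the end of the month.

Hoops appear wherever an antibody binds only an inclusion's edge, and that depends on the clone. A proline-repeat antibody can fill the same objects, suggesting that IgG enters but different epitopes are available inside. My counts could therefore partly track epitope exposure, and I don't know how many inclusions I'd miss.

Before correlating anything, I'll double-label the spares without retrieval, pairing our antibody with a proline-repeat clone from another host. I'll try several, with nontransgenic controls, and check whether the hoops fill. Then I'll count inclusions visible in either channel and plot those totals.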